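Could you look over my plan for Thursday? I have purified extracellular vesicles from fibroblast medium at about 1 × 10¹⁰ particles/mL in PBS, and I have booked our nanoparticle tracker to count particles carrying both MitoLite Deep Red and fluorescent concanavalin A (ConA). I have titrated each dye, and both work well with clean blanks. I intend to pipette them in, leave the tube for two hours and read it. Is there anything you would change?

That quick run could tell you that double positives are nearly absent even if they are plentiful. Incubating the dyes together can wipe out most MitoLite detection, although they bind different targets. Your separate titrations would never reveal this.

Give MitoLite a head start. Add 1 µL of working solution to 10 µL of vesicles and leave them in the dark at room temperature. Try one hour, since the ideal interval has not been determined. Then add 1 µL of ConA without washing. At about two hours overall, dilute to 1 mL with PBS and record scatter and both colors.

From the same preparation, also make an unstained tube, both single stains and a tube given both dyes at once. Match volumes, concentrations and exposure times as closely as you can. In each channel, divide the fluorescent-to-scatter ratio of the dual stain by that of the single stain. Even with staggered addition, MitoLite may lose up to about a third. If the shortfall exceeds replicate variation, wait longer before adding ConA or use less.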